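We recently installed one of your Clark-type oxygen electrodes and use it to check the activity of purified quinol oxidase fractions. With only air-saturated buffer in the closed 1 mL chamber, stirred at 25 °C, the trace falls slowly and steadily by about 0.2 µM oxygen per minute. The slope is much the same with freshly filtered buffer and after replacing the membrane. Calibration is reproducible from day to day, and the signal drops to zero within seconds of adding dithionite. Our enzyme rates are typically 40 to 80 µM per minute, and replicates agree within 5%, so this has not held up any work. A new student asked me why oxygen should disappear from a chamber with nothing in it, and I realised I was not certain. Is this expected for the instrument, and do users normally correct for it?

Yes, this is expected, and your electrode sounds healthy. A Clark electrode measures oxygen by consuming it: oxygen diffuses through the membrane and is reduced at the platinum cathode, and the resulting current is your signal. In a closed 1 mL chamber, that produces a slow, steady fall. For your student, 0.2 nmol of oxygen per minute at four electrons per molecule corresponds to about 1.3 µA, a reasonable current for this kind of electrode. Slight sensor drift can also contribute to the slope.

Users normally record a baseline for two or three minutes and subtract it from the enzyme rate. Yours is only 0.25 to 0.5% of the measured activity, well within your 5% replicate variation, so there is no need to revisit earlier results. It would begin to matter with weak or inhibited samples running below about 4 µM per minute.

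The more useful blank for your assay contains buffer, quinone and reductant, because quinol autoxidation can exceed the electrode's own consumption. Record that slope, start the reaction with enzyme, and subtract the first rate from the second, which corrects for both at once. Otherwise, carry on as you are.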